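It is tempting to think that a neural network layer must be a brain region's true match if it wins in two groups of listeners. Change the comparison metric, though, and another layer can win, because one metric reweights the network's features and the other doesn't.

Vaccine potency can be similarly deceptive. Antibodies from one rabbit cohort can give a reproducible value, while an identically immunized cohort gives another, for reasons unknown. In each case, the repeats omit a major source of uncertainty.

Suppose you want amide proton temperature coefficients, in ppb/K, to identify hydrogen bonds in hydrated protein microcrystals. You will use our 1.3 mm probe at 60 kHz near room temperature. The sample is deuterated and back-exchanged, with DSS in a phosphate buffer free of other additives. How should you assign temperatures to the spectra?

Every coefficient will depend on whichever thermometer you pick, just as the winning layer depends on the metric. Rerunning it is like reassaying one cohort. Unlike those metrics, however, thermometers target a single quantity, so an independent one can arbitrate.

You may need that, because KBr's T1 and shift readings can lie about 10 K apart, and T1 can inflate a span by half while matching your set-point steps. Coefficients would shrink by a third, making exposed amides look hydrogen-bonded. This has no established cause and varies among labs, so please test it.

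Measure both KBr observables at three or more set points with your actual spinning and flows. Then read your sample's water shift δ against DSS, using T ≈ 96.9(7.83 − δ) kelvin. Adopt this scale if another method supports its span within 1–2 K, and report offsets separately.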